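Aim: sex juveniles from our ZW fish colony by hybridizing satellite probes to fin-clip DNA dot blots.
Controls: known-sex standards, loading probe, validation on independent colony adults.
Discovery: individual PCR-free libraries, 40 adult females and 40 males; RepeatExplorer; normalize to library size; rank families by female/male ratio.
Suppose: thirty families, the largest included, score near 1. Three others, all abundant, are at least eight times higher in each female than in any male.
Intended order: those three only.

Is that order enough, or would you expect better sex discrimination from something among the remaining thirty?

An eightfold excess in females could in principle come from something other than W linkage, but the design leaves little room for it. PCR-free libraries remove library amplification bias, and normalization accounts for sequencing depth. Because the fish were sequenced individually, a few females with huge arrays cannot be driving an average. An autosomal copy-number polymorphism would hardly put every one of 40 females so far above every one of 40 males. Large arrays on the W are much the simplest explanation, and inherited arrays should be present in juvenile fins just as in adults.

A ratio near 1 is less conclusive. RepeatExplorer groups related sequences, so a family shared by both sexes could conceal a W-specific variant, particularly if the family is very large. Something among the thirty might therefore contain a good marker. However, a probe to that family would also bind the shared copies and give similar dots in both sexes. Exploiting the variant would mean identifying it and developing conditions that distinguish it from abundant close relatives. That effort would make sense if you had no candidates, or only faint or overlapping ones. You have three that are abundant enough to promise a strong signal and that already separate every fish sampled.

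On the blot itself, a strong dot could come from an overloaded male and a weak one from a poor female clip, but the loading probe distinguishes those cases. Cross-hybridization could narrow the eightfold gap, though there is considerable margin, and the known-sex standards and independent adults will show how much survives. Those adults also come from the colony you intend to sex, so variation between populations is not a concern. A still larger ratio would add little to a two-way call once the groups are cleanly apart.

I would not expect better practical discrimination from the remaining thirty families. Order the three as intended and carry on with the validation you have planned.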